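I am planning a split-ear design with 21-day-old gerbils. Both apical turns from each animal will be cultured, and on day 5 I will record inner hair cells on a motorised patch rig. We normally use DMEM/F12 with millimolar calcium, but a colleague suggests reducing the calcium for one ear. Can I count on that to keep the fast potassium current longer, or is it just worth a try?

Yes, for these cells you can count on longer BK retention. Your rig and paired design do not change the biology. In ordinary medium, the fast current disappears by about day 5, although cells remain recordable and keep a large slow current. Millimolar calcium suppresses the resting transducer current that helps maintain it.

Culture both explants at 37 °C on collagen-coated coverslips in 100–150 µl DMEM/F12 with 10 mM HEPES, 2% serum and 10 µg/ml ampicillin. For one ear, add 2.2 mM HEDTA to bring calcium to about 40 µM. Leave the other untreated, and record acute tissue from littermates.

Measure BK near −25 mV at 0.7 ms, because total current conceals its loss. Also hyperpolarise from −64 mV to look for immature I_K1, which on thinner evidence can return.

Neither permanent BK retention nor prevention of I_K1 is established, and low calcium may disturb adhesion and synaptic release. Go ahead with it, check that the explants stay attached, and use the acute recordings to judge how much BK remains.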